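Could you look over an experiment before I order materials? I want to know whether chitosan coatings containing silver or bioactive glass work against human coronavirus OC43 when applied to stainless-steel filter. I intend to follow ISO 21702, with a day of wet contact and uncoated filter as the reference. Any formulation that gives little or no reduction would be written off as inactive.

Add sterile plastic dishes in triplicate, with the same inoculum, cover film and incubation as your filters. Uncoated filter takes recoverable OC43 down by about 4.5 log in a wet day, while plastic costs it under 1 log. A coating can therefore score zero or worse and still leave hundreds of times less virus than plastic.

Recover some extra bare pieces straight away, and work in mean log₁₀ titres per cm². Immediate recovery minus plastic is decay, plastic minus bare is the steel's share, and bare minus coated is your ISO result. Give plastic minus coated as well, labelled as a nonstandard figure for the whole article.

My bet is that your coatings have wet activity of their own that steel masks. If bare lands far below plastic, my first try would be a three-hour drying test, again with plastic. These coatings beat steel by about 2 log on drying, though that cannot support a wet claim.

Don't call a formulation inactive for tying with steel, and credit it only for exposures in which it does better.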